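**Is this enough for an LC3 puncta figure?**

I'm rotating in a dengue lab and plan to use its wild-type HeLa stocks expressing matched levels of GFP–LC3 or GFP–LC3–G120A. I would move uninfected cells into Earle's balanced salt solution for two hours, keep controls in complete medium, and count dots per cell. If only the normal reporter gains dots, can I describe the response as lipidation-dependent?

A rushed count could mistake dots already present in fed cells for a response, so subtract each reporter's complete-medium baseline. With that done, yes, you can.

You may hear around your lab that a diffuse G120A signal is misleading. That applies to HeLa cells infected with dengue, Zika or poliovirus. There, the non-lipidatable mutant makes very few puncta in wild-type cells but does make them in ATG5 knockouts, so both reporters must be tested in both backgrounds.

Your cells are uninfected and sitting in salt solution, which is ordinary starvation. Knockouts uncover no hidden recruitment under that treatment, so adding them would not change your answer.

Image all four groups with identical settings, apply one detection threshold, and calculate starved minus fed dots per cell for each reporter across independent repeats. Go ahead with the stocks you have, and if GFP–LC3 rises while G120A stays flat, call the response lipidation-dependent.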